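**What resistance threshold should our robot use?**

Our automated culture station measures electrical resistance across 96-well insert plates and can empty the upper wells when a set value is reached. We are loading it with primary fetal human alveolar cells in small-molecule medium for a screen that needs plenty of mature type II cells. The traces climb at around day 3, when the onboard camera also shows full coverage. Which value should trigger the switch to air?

**Best answer**

Trigger the switch by culture age, initially day 14, and then program 7–14 days of basal feeding to mature junctions and surfactant production. Resistance reports that the sheet has sealed, but type II cells build up after that, and they do so better while covered with medium. A resistance trigger would therefore leave your screen with fewer of them. The best day is not well established for this format, so stain spare submerged wells for HTII-280 on days 3, 7, 14, and 21, and set the timer to where their share stops rising.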